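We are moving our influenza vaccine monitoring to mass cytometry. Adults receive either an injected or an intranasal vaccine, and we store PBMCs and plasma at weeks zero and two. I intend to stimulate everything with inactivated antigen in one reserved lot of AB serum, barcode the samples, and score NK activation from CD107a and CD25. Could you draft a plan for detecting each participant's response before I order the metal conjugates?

Add an IFN-γ conjugate to the order. Whatever the detector, influenza IgG in your reserved serum will elevate both scoring markers at week zero, and vaccination will add little. CD25 induction requires IgG and type I interferon rather than any demonstrable IL-2 signal.

1. Assign eight barcodes per participant to cellular effects, crossing two visits, antigen or none, and 10% intact or protein G-treated serum from your lot. Culture for 18 hours, blocking secretion for the final three.
2. Calculate antigen-specific IFN-γ by subtracting the unstimulated percentage. Take week two minus week zero in each serum, stratified by cytomegalovirus status and CD57. Expect seropositive participants to improve little.
3. Assign four more barcodes to antibody effects, using only week-zero cells with the participant's plasma from either visit, with and without antigen. Read CD107a at six hours.
4. Keep the vaccine arms distinct. Plasma may enhance CD107a in the intramuscular arm, though suppression is also possible.

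Because other laboratories get mixed results, devote your first run to checking that depletion diminishes CD107a and CD25 while IFN-γ holds.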